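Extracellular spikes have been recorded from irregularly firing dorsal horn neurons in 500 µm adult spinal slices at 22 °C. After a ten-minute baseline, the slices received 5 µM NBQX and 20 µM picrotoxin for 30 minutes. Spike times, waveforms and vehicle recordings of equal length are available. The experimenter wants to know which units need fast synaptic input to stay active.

A unit firing at rate r produces about rT spikes in a window of length T, so count divided by duration estimates its rate. During treatment, that rate reflects both how much the cell needs the drug's target and how much of the target still works.

The working fraction is I(t)/I(baseline), where I is the targeted current. Only when this fraction approaches zero does continued firing show that the cell can do without it. That condition causes trouble with 10 µM ZD7288, which can take 70–90 minutes to eliminate nearly all Ih in thick, cool slices.

Here the drugs are NBQX and picrotoxin, for which 30 minutes is sufficient in this preparation. The working fraction is already small, so the ordinary before-and-after comparison holds without a longer application.

Calculate R = (rate in the last five minutes of treatment)/(rate in the last five minutes of baseline). Score R ≤ 0.2 as inhibition. Provided that firing holds up in vehicle and the waveforms show no drift, read those units as dependent on fast synaptic input.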